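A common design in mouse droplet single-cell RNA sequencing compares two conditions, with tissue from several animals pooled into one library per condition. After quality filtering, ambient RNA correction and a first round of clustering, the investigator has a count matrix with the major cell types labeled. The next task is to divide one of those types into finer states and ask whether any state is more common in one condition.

The result depends on which genes enter PCA. Standard filters pass Cmss1 and Cdk8, two ordinary-looking protein-coding genes that can rise throughout one library, even after ambient correction. They can then separate cells by library, which in this design looks exactly like a condition effect.

1. List the usual mitochondrial, ribosomal, sex and dissociation genes, and add Cmss1, Cdk8, Gm42418 and Malat1. Confirm the symbols in your annotation. Consider adding any overexpressed transgene and its pseudogenes.

2. Before subsetting, compare the libraries within every major cell type. Flag genes that move in the same direction in all types, starting at an absolute log2 fold change above 1. This step finds what fixed lists miss.

3. Review the flags. A few unrelated genes suggest an artifact, whereas a coherent program, such as an interferon response, may be real and should stay.

4. In the subset, select 3,000 variable genes, remove the listed genes and reviewed suspects, and use the top 2,000 remaining for scaling and PCA. Keep all counts.

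5. Cluster with and without the exclusions, comparing loadings, markers and library composition. A real state should persist with coherent markers. Distrust the same suspects in differential expression results.

6. If pools mix sexes, assign cells using Xist and Y-linked counts, and check that condition-specific clusters contain both. A cluster from one sex in one library, with Cdkn1a and Fkbp5 also raised in another cell type, may reflect one stressed animal. Consider removing those cells, and report any removal.

The evidence on Cmss1 and Cdk8 is observational, and misassigned ribosomal RNA reads are only a plausible explanation. Step 2 shows whether your data are affected. Excluding the pair costs little unless they are your subject. Because aging and systemic treatments can also shift genes across cell types, only replicate libraries firmly separate condition from batch.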